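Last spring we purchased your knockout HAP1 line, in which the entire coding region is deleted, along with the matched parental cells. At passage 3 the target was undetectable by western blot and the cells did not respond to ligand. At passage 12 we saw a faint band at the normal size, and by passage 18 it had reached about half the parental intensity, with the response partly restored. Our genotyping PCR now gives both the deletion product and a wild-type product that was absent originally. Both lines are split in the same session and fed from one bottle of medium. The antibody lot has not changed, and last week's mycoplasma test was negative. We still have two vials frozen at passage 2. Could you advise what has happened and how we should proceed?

Your knockout culture has almost certainly been contaminated with parental cells, which are gradually outgrowing it. A fully deleted coding region cannot revert, and the returning wild-type product, protein and response all fit a mixture. Shared medium or splitting sessions are the likely route.

Discard that culture and the shared reagents, and treat results after passage 3 as suspect. Thaw one passage 2 vial, confirm that the wild-type product is absent using parental and no-template controls, and repeat the blot. Then freeze about ten vials. STR profiling will not help, because the lines are isogenic.

From now on, handle the lines separately with dedicated bottles, knockout first, and genotype every five passages or so.

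If the thawed cells show a wild-type product, keep the second vial frozen and contact us with your lot number and gel images about a replacement.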